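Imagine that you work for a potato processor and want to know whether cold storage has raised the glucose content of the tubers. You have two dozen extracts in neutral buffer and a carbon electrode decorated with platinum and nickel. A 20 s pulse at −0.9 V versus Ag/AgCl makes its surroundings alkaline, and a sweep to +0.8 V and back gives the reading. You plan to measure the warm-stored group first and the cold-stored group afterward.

Run them back to back and you may underestimate the effect of cold, because the electrode loses response as it works. What should go between the extracts?

Many of you will see platinum and suggest oxidizing the dirt away. But ask which metal handles the glucose. It is nickel, as NiOOH, with platinum there chiefly to raise the pH. We think oxidized nickel holds on to the negatively charged product, gluconate. Even a modest hold between 0 and +0.2 V leaves the electrode less reusable.

So go gently negative. When the sweep finishes, stay in the same unstirred extract at −0.2 V for one minute. Only then bring in the next extract and pulse. Couldn't that much stronger pulse do the cleaning? No, the signal declines despite it, perhaps because it drives further reactions of the residue.

Nobody should call these settings optimal, particularly for potatoes. Take separate electrodes, repeat your highest standard with no hold and with several nearby potentials, and pick the most stable raw currents. Then make sure blanks and spiked extracts read correctly.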